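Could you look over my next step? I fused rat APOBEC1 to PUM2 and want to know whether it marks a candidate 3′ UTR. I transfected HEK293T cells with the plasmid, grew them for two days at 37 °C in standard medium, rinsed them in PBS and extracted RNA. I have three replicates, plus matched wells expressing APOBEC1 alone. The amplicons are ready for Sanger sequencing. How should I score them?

Deaminated cytosines read as T, so the traces reflect conditions wherever the enzyme worked. Purified APOBEC1 fusions can go silent at 75 mM NaCl or 25 °C and need warm, low-salt buffer. Yours worked inside living cells, where such fusions edit at physiological salt, so proceed as usual. Calculate T/(C+T) from sense-strand peak heights, treat values below 5–10% as noise, and keep sites that exceed APOBEC1 alone in all three replicates. Labs report mixed results on the salt limit, so check it with a salt series if you ever purify this protein.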